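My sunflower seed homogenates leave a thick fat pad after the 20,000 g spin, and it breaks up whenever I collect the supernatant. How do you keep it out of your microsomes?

Leave the pad in place and take the liquid from underneath it. Spin at 4 °C with the brake low, ideally in a swinging bucket rotor, and stand the tubes on ice. Slide a long blunt needle down the wall and draw slowly into a syringe, leaving the last 5 mm beneath the fat. Sunflower pads stay soft even when cold, so they rarely lift cleanly.

To remove what carries over:

1. Wipe the needle and dispense through buffer-wetted Miracloth.
2. Repeat the 20,000 g spin for 10 minutes in a clean tube.
3. After pelleting at 100,000 g, aspirate from the surface and wipe the walls before resuspending.

If the pellet is still greasy, wash and repellet it. Next time, overlaying a sucrose-containing homogenate with sucrose-free buffer will float the fat clear of your sample.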